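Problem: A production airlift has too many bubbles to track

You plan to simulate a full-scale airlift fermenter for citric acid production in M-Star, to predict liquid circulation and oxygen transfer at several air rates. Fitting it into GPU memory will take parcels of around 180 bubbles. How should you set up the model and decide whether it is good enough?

With no impeller, all circulation depends on the force those parcels hand to the liquid. That force is one bubble's multiplied by N^n, for parcel size N and third-law coupling exponent n. At the default of 0.5, 180 bubbles act like about 13. Larger parcels then lower velocity while raising kLa, so healthy oxygen transfer cannot vouch for the flow.

1. Use the smallest parcels you can afford, and record time-averaged velocity at the default.
2. Raise n to 1, touching nothing else. If the liquid clearly speeds up, the exponent was holding it back.
3. If the run becomes unstable, as it can at this scale, drop to 0.9. Expect faster circulation than the default gives, though not necessarily full recovery.
4. Build a smaller version in which N = 1 is affordable, and compare parcels with it on velocity and kLa separately.
5. Gather any plant measurements, since weaker coupling may partly imitate real bubble swarms.

Adopt the setting that best matches the plant. Without plant data, reproduce individual tracking by keeping n as near 1 as is stable.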